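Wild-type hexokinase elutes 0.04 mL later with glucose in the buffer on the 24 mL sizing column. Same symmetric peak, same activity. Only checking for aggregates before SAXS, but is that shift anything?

No, that shift is nothing to worry about. On a 24 mL column, 0.04 mL is within ordinary variation between runs. Glucose does close the hexokinase cleft, which could delay elution slightly, but you can't infer that from so small a difference. With a symmetric peak, unchanged activity and nothing at the void volume, go ahead with SAXS.

Use the matching column buffer for each blank, since a glucose mismatch can spoil the subtraction. Spin the samples just before loading and measure a short series, such as 1, 2 and 4 mg/mL, checking for a straight Guinier region. A slightly smaller radius of gyration with glucose, around 1 Å for the yeast enzyme, would fit cleft closure.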